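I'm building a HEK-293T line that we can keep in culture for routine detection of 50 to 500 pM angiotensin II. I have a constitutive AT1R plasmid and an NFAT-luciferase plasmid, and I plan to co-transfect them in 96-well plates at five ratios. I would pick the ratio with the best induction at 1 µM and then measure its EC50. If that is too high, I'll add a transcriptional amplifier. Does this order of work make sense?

Change the order and integrate AT1R first. With both plasmids transient, this sensor's EC50 is over a hundredfold higher than in a selected pool carrying the receptor in its genome. The pool reaches subnanomolar concentrations that the transient cells miss, so your plan could commit you to an unnecessary amplifier.

The ratio screen is no dependable substitute. Ratios change reporter expression and fold induction, but how much they shift EC50 isn't established. A large response at 1 µM doesn't reveal where the curve's midpoint lies.

Move the receptor cassette into a Sleeping Beauty transposon with a resistance marker, deliver it with the transposase, and select with antibiotic for about ten days. Use the surviving pool directly, since it already has nearly all the EC50 improvement you would get from clones. Transfect your existing luciferase plasmid into it, as the reporter can stay transient for this measurement.

Run a full dilution series with hormone-free controls and several points between 50 and 500 pM. Take up the amplifier only if the stable cells give too little signal in that window.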